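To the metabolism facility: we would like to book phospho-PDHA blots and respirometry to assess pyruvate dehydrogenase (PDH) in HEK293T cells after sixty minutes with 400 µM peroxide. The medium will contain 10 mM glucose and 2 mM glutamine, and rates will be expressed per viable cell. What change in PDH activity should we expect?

Cell loss is the obvious worry with peroxide, but your viable counts allow for it.

Both services you request are surrogates, though, and a surrogate gives false positives whenever it is easier to satisfy than the function itself. Microscopists meet this with the P2X7 receptor: cells can take up a small dye, apparently demonstrating a large pore, yet exclude a larger one.

For you, the easy test is shedding inhibitory phosphate, and the demanding one is turning pyruvate into acetyl-CoA. Expect a weaker phospho-PDHA band, and perhaps faster respiration from glutamine use. Together they would look like activation.

Nevertheless, expect PDH activity to decrease. Reversible oxidation of three cysteines on the DLAT subunit can inhibit the complex whatever its phosphorylation. Results elsewhere are inconsistent, so both direction and size need measuring in your cultures. Please send extra dishes at matched density for mitochondrial activity assays, which we will prepare with phosphatase inhibitors and without added reductants. Also book wells with a glutaminase inhibitor, where peroxide should lower oxygen consumption.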